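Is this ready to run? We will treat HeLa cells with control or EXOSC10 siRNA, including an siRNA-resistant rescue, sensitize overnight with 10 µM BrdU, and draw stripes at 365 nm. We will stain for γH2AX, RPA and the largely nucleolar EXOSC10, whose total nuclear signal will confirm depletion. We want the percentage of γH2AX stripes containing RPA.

Off-target silencing would be most people's concern, and your rescue addresses it. I paused instead over imaging damage with a protein concentrated in one compartment. Bright stores overwhelm faint stripes and probably leave little protein free, so EXOSC10 recruitment tends to be undercounted. People measuring it first release the protein with an hour of 40 nM actinomycin D, a dose that favours RNA polymerase I and spares the polymerase II activity that recruitment appears to need.

Your EXOSC10 stripes may well be faint too, but they never enter your score. That channel only reports depletion, which bright nucleoli make easy to judge. Run the plan as written, without actinomycin D, and count RPA-positive stripes in the control, depleted and rescued cells.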